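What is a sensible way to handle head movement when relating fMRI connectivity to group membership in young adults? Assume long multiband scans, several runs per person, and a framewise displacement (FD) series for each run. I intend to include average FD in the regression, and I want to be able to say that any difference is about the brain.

Average FD tracks how much people move, which is only about half the variance across FD features in this population. How spiky, fast and autocorrelated the movement is varies reproducibly as well.

Take distribution statistics (mean, median, standard deviation, skewness, log maximum, gamma parameters), wavelet frequency measures and Hurst exponents from each run. Average them per person, z-score them, and reduce them to about five principal components. Test those for group differences. Adjusting for them hasn't been shown to beat mean FD, so give readers your effect twice, with mean FD alone and with the components alongside it.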